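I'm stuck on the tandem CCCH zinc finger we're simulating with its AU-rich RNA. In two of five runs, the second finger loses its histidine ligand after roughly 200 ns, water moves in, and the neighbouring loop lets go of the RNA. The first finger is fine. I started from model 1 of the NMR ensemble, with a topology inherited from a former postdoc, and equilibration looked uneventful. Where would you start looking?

Start with how the inherited topology treats that histidine and its zinc. The coordinating nitrogen must be unprotonated: in Amber, that means HID if zinc binds NE2 and HIE if it binds ND1. Plain HIS becomes HIE in tleap, which is an easy trap. All three cysteines should be CYM. Compare the two fingers' residue names, charges and zinc bonds in ParmEd, since a numbering slip could have left one incomplete.

If those match, the likeliest cause is a plain nonbonded zinc model, which favours six ligands and often trades histidine for water. Plot the zinc to nitrogen distance (normally about 2.0 to 2.1 Å), nearby waters and loop contacts. Water arriving before the histidine leaves points to the metal model. As you're studying RNA binding, I'd use bonded ZAFF parameters for both fingers, with MCPB.py as the fallback.

If the site is distorted from the outset, or the loop moves first, compare model 1 with the other conformers and the deposited NOEs, because it may be locally strained.

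After fixing it, run five replicas of at least 500 ns from different NMR models, and treat the earlier RNA release as a probable artefact. If the loop still lets go with the zinc intact, look next at the RNA contacts and force field.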